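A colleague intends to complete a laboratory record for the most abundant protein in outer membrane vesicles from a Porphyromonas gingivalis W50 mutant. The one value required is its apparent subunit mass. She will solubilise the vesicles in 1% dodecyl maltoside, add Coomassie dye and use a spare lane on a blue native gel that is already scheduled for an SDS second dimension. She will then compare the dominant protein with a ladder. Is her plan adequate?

The plan is adequate for that value. Directly loaded vesicle extracts of this kind do smear in the native dimension. When the aim is to find partners, this can hide an abundant complex because its subunits no longer form aligned spots. The default for such work is one wash in 0.5% dodecyl maltoside on a 100 kDa ultrafilter.

Her record asks only for subunit mass, which is measured along the other axis. Once denatured, copies of a polypeptide travel the same distance into the SDS gel wherever they lay in the native strip. Smearing widens the signal sideways without changing its height, and the most abundant protein will remain easy to see.

She can follow the routine procedure:

1. Solubilise the vesicles in the cold and centrifuge away insoluble material.
2. Add 0.5 µl of 5% Coomassie G-250 to each 20 µl of extract, load promptly and run the native gel.
3. Cut out the lane and equilibrate it thoroughly in SDS sample buffer with reducing agent. Complete denaturation matters more to her answer than native band shape.
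4. Seat the strip level on the SDS gel, with a ladder alongside that brackets the expected size.
5. Run and stain the gel. Measure from the top of the resolving gel to each marker, to the dye front and to the vertical midpoint of the dominant spot or streak.
6. Divide each distance by that of the dye front. Plot the logarithm of marker mass against this ratio, and interpolate within the linear range.
7. Enter the result as an apparent subunit mass by SDS-PAGE.

A wash would not change that entry. I recommend that she proceed with direct loading as proposed.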